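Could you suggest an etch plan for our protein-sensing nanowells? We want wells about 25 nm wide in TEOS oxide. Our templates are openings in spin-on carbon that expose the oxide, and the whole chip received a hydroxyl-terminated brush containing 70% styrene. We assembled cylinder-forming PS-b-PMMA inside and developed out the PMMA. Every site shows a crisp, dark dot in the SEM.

Plan for a polystyrene plug tens of nanometers thick under each dot. Your brush can turn the carbon walls PS-wetting while the oxide still prefers PMMA. Such a floor gathers a separate PMMA coating, whose attached PS blocks seal off the cylinder above. Development leaves this plug behind, and top-down images miss it.

Measure it in a TEM cross section, because an etch sized for the brush could fall short roughly tenfold. Run directional oxygen plasma for the thickness divided by the in-hole rate, plus overetch, checking that enough mask remains. Then etch the oxide.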